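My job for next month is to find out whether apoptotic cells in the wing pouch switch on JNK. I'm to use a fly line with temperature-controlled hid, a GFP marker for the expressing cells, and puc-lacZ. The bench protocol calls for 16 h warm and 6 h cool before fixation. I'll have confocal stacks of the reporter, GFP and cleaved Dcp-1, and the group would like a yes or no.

I can't get a trustworthy no from that protocol alone. It gives bright survivors and very little reporter in dying cells, yet dying wing disc cells do show puc-lacZ after a shorter exposure followed by recovery.

So my essential addition is a batch reared at 18 °C, held at 30 °C for 6 h, and returned to 18 °C for 6 h. I'll get less death, which I can live with. Those times work with ptc-Gal4, though they aren't known to be the best, and I'll see how they do with our line.

Could I skip the recovery? No, because right after the short pulse I'd see active caspase and an almost unchanged reporter. I'll fix some then purely for comparison, and put larvae lacking hid through the same shifts.

Within the GFP domain, I'll score dying and surviving cells separately. Those survivors experienced Hid themselves, so I can't credit their signal to dying neighbors.

If both schedules label the same cells, I'll keep the bench protocol and answer only for the times sampled. Otherwise, I'll run a time course and give the group each pattern with its schedule.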